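Spin the culture fluid from cells making HIV's structural protein, Gag, and particles collect at the bottom. A drug that blocks Gag's attachment to membranes can empty that pellet while total Gag in the fluid rises, probably because unassembled protein escapes. A total covering two physical forms cannot stand for either one.

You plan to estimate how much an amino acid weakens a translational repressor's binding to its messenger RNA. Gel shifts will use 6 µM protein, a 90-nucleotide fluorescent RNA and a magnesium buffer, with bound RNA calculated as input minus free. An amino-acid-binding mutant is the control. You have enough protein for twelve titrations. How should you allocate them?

Match the parts before counting replicates.

| Particle assay | RNA assay |
|---|---|
| Total Gag | Input minus free RNA |
| Gag in particles | Soluble complex |
| Unassembled Gag | Possible precipitate |
| Drug changes the mixture | Ligand may change solubility |

The match reverses at the centrifuge: here you want the supernatant.

With DNA-binding regulators, a ligand can raise free probe by preventing precipitation while hardly affecting affinity. This is only a suspicion for your repressor, but if it holds, twelve gels would give a precise overestimate of the weakening. More mutant replicates would not help, since solubilization and release both depend on amino acid binding.

Spend three titrations on diagnosis: target RNA with ligand, target without it, and unrelated RNA. Measure discrete complex, wells, smear and missing signal against an RNA-only lane. Use the remaining nine for affinity in centrifuged solution, three each with no ligand, saturating ligand and a nonbinding analogue. Adjust conditions first if spinning removes much material. Claim weakening only if the Kd ratio clearly exceeds both replicate uncertainty and the analogue's effect.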